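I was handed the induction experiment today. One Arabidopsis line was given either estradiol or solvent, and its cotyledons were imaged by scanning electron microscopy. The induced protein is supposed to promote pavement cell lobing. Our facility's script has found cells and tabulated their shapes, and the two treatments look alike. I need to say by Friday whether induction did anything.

My table holds only cells the script could outline. If it loses big, convoluted ones, induced plants will resemble controls however many I measure. I don't know how it behaves on these micrographs, so I'll overlay its outlines and look for missed or split cells. Then, with treatments hidden, I'll trace every complete, focused cell touching a diagonal across each image. I'll estimate the treatment effect on circularity and solidity both ways, with plants as replicates. If detection depends on shape or the estimates disagree, I'll use my tracings. I can report no change only if their confidence interval excludes a meaningful effect.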